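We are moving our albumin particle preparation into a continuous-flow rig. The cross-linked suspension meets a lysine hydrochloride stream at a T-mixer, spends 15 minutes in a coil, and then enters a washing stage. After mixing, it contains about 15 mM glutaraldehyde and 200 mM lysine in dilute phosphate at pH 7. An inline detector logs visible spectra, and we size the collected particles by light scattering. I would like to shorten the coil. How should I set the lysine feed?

You may get a shorter coil with a weaker feed. Turning up lysine hydrochloride also turns up the salt, which can retard its reaction with glutaraldehyde in a coil just as in a tube. Color formation may peak around 50 mM after mixing and be slower at 200 mM than at 20 mM. That figure is only thinly established, so map the response on your rig.

1. Run without albumin, since particles would scatter the detector beam. Set the feed to pH 7 and check the outlet pH too.
2. Make feeds that deliver 20, 50, 100, 150 and 200 mM after the mixer. Hold the flow ratio, glutaraldehyde, buffer, background salt and temperature constant, and replicate each run.
3. Make another feed that delivers 50 mM lysine hydrochloride plus 150 mM NaCl. If its response drops toward that of your present feed, salt is costing you speed.
4. Fill the detector cell with freshly mixed liquid and stop the pumps. Log baseline-corrected absorbance at 437 nm every five minutes from mixing until 30 minutes. Pass retained portions through the same cell at one and 24 hours.
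5. Define A∞ as the common day-old reading of the stronger feeds, and compute X(t) = A(t)/A∞ with that single value for all runs. Those aged portions set the scale but cannot rank the feeds, because slow mixtures catch up.
6. Pick the feed with the largest X at a residence time your particles tolerate, including their time upstream. Coil volume equals total flow rate multiplied by residence time.
7. Restore the albumin and confirm that particle size and shape remain steady after washing.

Keep the washing stage, because even a good feed will probably leave the reaction unfinished at 15 minutes. Before cutting tubing, measure residual aldehyde at the outlet independently. The detector cannot see colorless products, so the direct measurement takes precedence.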